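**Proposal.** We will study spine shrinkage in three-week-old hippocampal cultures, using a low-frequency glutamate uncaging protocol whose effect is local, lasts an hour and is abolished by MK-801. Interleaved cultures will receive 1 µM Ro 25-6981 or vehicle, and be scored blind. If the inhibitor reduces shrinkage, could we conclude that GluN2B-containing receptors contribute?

**Review.** I paused over the inhibitor, since a target that stays in place can keep signalling by routes that a drug leaves open. With bath NMDA in acute slices from young mice, agonist binding to GluN2B shrinks spines without ion flow. There, Ro 25-6981 gives a false negative, and the test calls for a competitive antagonist such as conantokin-G.

That failure needs a route to shrinkage that bypasses the pore. Yours is abolished by the pore blocker MK-801, so agonist binding alone is evidently insufficient, and reducing current is a meaningful test. Go ahead with Ro 25-6981, and read reduced shrinkage as evidence that GluN2B-containing receptors contribute.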